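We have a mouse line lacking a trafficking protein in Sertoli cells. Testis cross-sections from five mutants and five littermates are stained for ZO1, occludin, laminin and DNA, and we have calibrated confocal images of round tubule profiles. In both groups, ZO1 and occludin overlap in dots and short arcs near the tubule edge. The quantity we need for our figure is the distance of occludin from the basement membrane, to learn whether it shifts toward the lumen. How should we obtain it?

Start with what cutting does to the tissue. A tubule is roughly a cylinder, so any stained point has a position along its length, around its circumference and along its radius. A cross-section samples very little length but retains the whole radius.

Sertoli junctions form a mesh parallel to the wall. Cutting it edge-on gives dots and arcs whether it is connected or fragmented, which is why questions about continuity need confocal surface views of whole tubules. Here the requested quantity is distance from the basement membrane. That distance lies along the radius, so the existing sections are the right material.

1. Choose round profiles, because oblique cuts stretch apparent distances. Compare similar stages, because junctions remodel during the seminiferous cycle.
2. With genotypes concealed, trace the basement membrane using laminin.
3. Identify occludin signal throughout the epithelium, applying the same background subtraction and threshold rule to both groups. Include signal that does not overlap ZO1, since displaced protein may have separated from it.
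4. For each positive pixel, record its intensity I and its shortest distance d from the basement membrane.
5. Each pixel contributes the fraction I / ΣI of the total signal. Weighting distances by these fractions gives the mean distance, D = Σ(I × d) / ΣI. Inspect the distribution too, since a small adluminal pool may barely move the mean.
6. Record epithelial height and any germ cell loss, because a thinner epithelium can change distances by itself.
7. Average several tubules per mouse, then compare the five mutant values with the five control values.

A larger D in mutants with comparable epithelial height supports a shift toward the lumen. If both groups show similar basal distributions, report that occludin remains near the basement membrane. This answers the question without any further preparation.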